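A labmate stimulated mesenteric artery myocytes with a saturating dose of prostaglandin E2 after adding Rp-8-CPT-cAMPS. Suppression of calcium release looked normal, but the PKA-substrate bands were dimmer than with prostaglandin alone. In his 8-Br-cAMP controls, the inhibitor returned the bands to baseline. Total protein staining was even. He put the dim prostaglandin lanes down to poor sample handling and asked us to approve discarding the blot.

Keep the blot, since partial dimming is the expected outcome. A competitive antagonist can silence the analog and trim receptor-driven phosphorylation across the cell while leaving enough local PKA activity to control calcium. Normal function therefore cannot serve as a quality check on band intensity.

He should replicate the experiment and report 1 − (basal-subtracted signal with inhibitor)/(basal-subtracted signal without inhibitor). He should assess calcium separately over a full prostaglandin dilution series, reporting potency and maximum, because his saturating dose could mask a modest loss of sensitivity.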